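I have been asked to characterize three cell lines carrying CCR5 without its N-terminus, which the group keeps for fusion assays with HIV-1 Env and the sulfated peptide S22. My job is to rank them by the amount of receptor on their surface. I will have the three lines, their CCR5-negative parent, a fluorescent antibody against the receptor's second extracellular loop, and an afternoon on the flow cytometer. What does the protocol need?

Most people would start with ordinary cold antibody staining, and I think that is right here.

I pause only because these lines are used for peptide rescue, where the incubation can matter a great deal. With at least one Env, adding 200 μM S22 at cell mixing and holding for 2 h at 27°C before 2 h at 37°C gives severalfold more fusion than going straight to 37°C. Adding the peptide late loses that gain.

However, my readout is antibody bound to receptor on a single cell type. There are no Env cells in the tube, no peptide is needed, and nothing has to fuse. A hold has no rescue to improve. The antibody recognizes a loop that the truncated receptor retains, so the missing N-terminus does not call for a replacement either.

My steps will be these:

1. I will harvest all four lines at similar confluence, using a gentle non-enzymatic method, and count them.
2. I will wash equal numbers into cold staining buffer containing protein.
3. I will stain with a saturating amount of antibody for about 30 minutes on ice in the dark, keeping unstained and isotype tubes alongside.
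4. I will wash twice, add a viability dye, and keep the samples cold.
5. I will acquire every sample at the same instrument settings, gating on live single cells.
6. I will subtract the stained parent's median fluorescence from each line's median, and inspect the histograms for mixed populations.

The ranking should be useful to whoever runs the fusion assays, since nearly complete rescue may depend on having abundant truncated receptor. Their incubation schedule has no bearing on how I measure that abundance, though. I will stain on ice as usual, with no S22 and no 27°C hold, and rank the lines by corrected fluorescence.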